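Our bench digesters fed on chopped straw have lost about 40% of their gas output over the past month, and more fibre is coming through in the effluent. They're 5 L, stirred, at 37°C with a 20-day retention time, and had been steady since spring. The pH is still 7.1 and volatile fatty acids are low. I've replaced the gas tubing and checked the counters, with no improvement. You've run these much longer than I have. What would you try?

I'd look at the straw first. More fibre with low acids and steady pH means that hydrolysis has slowed while the methanogens are keeping up. A new bale, coarser chop or more stem could do that. Check what changed five or six weeks ago, measure total and volatile solids, and try one digester on the old batch or straw milled to 1 to 2 mm.

Next comes nutrient depletion. Straw is poor in nitrogen, phosphorus and trace metals, and the inoculum's reserves will have washed out by now. If ammonium nitrogen is below roughly 200 mg/L, bring it gradually to 500 to 1,000 with ammonium bicarbonate, and add phosphate and a trace element mix.

Also look inside for a floating mat, settled solids or a slipping impeller, which can shorten the real retention time. Clear any buildup, and verify the feed volume and temperature while you're there.

To separate these, run duplicate bottles of digestate with current straw, old or milled straw, current straw plus nutrients, cellulose powder and no substrate. Differences should show in one to two weeks. If current straw digests normally, suspect mixing or retention. If even cellulose is slow and nutrients don't help, replace about a quarter of the contents with fresh agricultural digestate and extend retention to 30 days during recovery.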